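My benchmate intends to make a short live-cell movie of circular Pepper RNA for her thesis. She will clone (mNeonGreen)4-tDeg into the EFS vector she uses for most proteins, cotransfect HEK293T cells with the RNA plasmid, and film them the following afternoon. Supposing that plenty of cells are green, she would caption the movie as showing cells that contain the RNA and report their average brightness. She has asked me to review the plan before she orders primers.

The vector needs to change, because green cells would not justify that caption. In transiently transfected HEK293T cells, this reporter is bright under EFS even when there is no Pepper, and adding the RNA only about doubles its fluorescence. Her plan relies on tDeg clearing unbound protein however much is made, and it does not. Roughly half of her average brightness would be there without any Pepper.

Under UbC, the same reporter has a nearly dark background and activates roughly tenfold. She can build it by replacing miniCMV in Addgene #129402 with UbC, using MluI and HindIII. The miniCMV original is also nearly dark, but it offers less contrast.

The plan also lacks cells that receive the reporter without Pepper. She should transfect both conditions in triplicate at 500 ng per plasmid, change the medium after 5 h and image 24 h later with identical settings. Mean fluorescence with Pepper divided by that without gives the activation.

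My recommendation is to order primers for UbC and show the two conditions side by side in the movie.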